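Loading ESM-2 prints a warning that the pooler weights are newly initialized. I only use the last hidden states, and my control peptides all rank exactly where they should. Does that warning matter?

No, it doesn't matter for what you're doing. The pooler is a small extra layer that Hugging Face's EsmModel adds after the final transformer layer. The ESM-2 checkpoint has no weights for it, so the library fills it with random values and warns you. The last hidden states are computed before that layer and are unaffected, which fits with your controls ranking correctly. You can also ignore the accompanying suggestion to train the model.

To remove the warning, pass add_pooling_layer=False to EsmModel.from_pretrained. Your embeddings will stay the same. This is better than silencing warnings generally, because you would want to know if encoder weights ever failed to load.

The one output to avoid is pooler_output, since it passes through those random weights and can change each time you load the model. If you need one vector per peptide, average last_hidden_state over the real residues, leaving out padding and the start and end tokens, which carry proportionally more weight in short sequences.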